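Can an organism have food and still go short? Mouse pups separated from their mothers and weaned early onto recovery gel are light and high in stress hormone, yet stay near normal on moistened chow. The apparent separation effect may be malnutrition.

Likewise, Erwinia bacteria in yeast paste repel fly larvae when the paste rests on nutrient agar, but not on plain agar, probably because yeast alone cannot support repellent production. Both diets look sufficient.

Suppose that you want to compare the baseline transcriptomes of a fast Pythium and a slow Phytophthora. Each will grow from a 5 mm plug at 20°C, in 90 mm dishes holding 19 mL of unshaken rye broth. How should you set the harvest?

Here too the ration is unchecked, and a shortage can pass for a trait. The broth corresponds to the gel or paste, and starvation transcripts could be reported as species differences. Because this food starts adequate and runs down, the remedy is timing.

Stage by residual free amino acids. Half can disappear by 20% coverage, and mats gain weight even after exhaustion.

1. Save uninoculated broth from the same batch.
2. For each species, assay filtered, deproteinized broth between 10% and 80% coverage.
3. Harvest with about half or more remaining, trying 40 mm colonies first.
4. Assay every experimental dish, and sequence only those inside a preset window. A reasonable but untested one is 40–70% remaining.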